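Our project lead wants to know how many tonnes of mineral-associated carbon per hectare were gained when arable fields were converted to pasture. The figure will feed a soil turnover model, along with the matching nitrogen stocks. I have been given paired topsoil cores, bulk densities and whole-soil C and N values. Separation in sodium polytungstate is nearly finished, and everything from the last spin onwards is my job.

The gain is a difference between two large stocks, so uneven losses could swamp it. The decision that matters most is whether I wash the heavy pellets, and I won't. Diluting the salt around sodium-saturated soil mobilises organic matter, probably through dispersion and rising pH. Three washes can remove roughly a tenth of total soil carbon. Richer soils tend to lose more, so even identical washing could shrink the apparent pasture benefit.

Here is my plan.

1. I'll analyse the reagent powder to confirm it is free of C and N. Ordinary polytungstate can carry enough nitrogen to spoil the budget, so I need the low-nitrogen grade.
2. I'll check that all cores had the same liquid, with sonication calibrated in it, because the liquid affects how carbon divides among fractions.
3. I'll aspirate all the liquid I can, move each pellet into a tared dish, keep the transfer water, and dry to constant mass at about 50 °C. Light fractions get their normal rinse.
4. I'll weigh each pellet with its salt, grind all of it and store it in a desiccator.
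5. I'll acid-fumigate weighed subsamples in a hood if carbonates are present, and discuss the salt with the analyser operator.
6. I'll calculate pool C (g/kg soil) as measured C (g/kg fraction) × salt-inclusive mass / starting dry soil mass, and likewise for N. The salt dilution cancels.
7. I'll check recovery as 100 × summed pools / bulk content. Carbon should come to around nine tenths or better, while nitrogen above 100% suggests contamination.

For stone-free soil, stock (t/ha) is then pool (g/kg) × bulk density (g/cm³) × depth (cm) × 0.1. I'll compare the fields at equivalent soil mass.

I can't predict the washing loss for these particular soils. If anyone needs it, I can compare washed and unwashed replicates.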